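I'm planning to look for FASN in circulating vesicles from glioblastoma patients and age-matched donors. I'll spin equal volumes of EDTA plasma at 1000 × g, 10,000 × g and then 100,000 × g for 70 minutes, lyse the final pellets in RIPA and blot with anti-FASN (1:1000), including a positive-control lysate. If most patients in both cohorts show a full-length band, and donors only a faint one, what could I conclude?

A band at about 270 kDa, aligned with the positive control, is good evidence of full-length FASN in the pellet. The question is what a stronger band in that fraction means.

Ultracentrifugation can collect protein aggregates and some free protein along with vesicles. The 10,000 × g spin removes large aggregates and most residual platelets, although small aggregates remain. To explain the result, this material would have to carry most of the FASN and be consistently more abundant in patients. That is possible, but nothing described favours it when samples are handled alike, and FASN is a cytosolic protein that can readily be enclosed in vesicles. Co-pelleting would affect the assignment of the carrier without erasing the patient–donor difference.

Equal plasma volumes also mean that a stronger band could reflect more vesicles, more FASN per vesicle, or both. Vesicle numbers could plausibly differ severalfold, so enrichment per vesicle cannot be claimed. Volume is nevertheless the right basis for comparing circulating amounts.

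The supported conclusion is that most of these glioblastoma patients have more full-length FASN in the vesicle-enriched fraction, per volume of plasma, than age-matched donors. Vesicle carriage is the likeliest reading and makes FASN a reasonable candidate circulating marker, although the blot does not establish tumour origin or specificity for glioblastoma. A stronger claim that FASN lies inside vesicles would need co-fractionation with CD9 or CD81 and protection from protease that is lost on adding detergent.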